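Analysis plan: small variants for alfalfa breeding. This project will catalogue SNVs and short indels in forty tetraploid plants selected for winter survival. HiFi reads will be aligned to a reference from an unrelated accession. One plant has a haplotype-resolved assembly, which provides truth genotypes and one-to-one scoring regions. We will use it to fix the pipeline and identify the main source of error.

Minimap2 will be our primary aligner, because Winnowmap2's equal performance in humans is expected to become an F1 deficit in reference-divergent plants. As this expectation is provisional, both will be scored.

Scoring regions cannot exclude confidently aligned reads from DNA the reference omits, and these may cost more than tetraploidy itself. We will therefore simulate reads from the assembly at 10-fold and 30-fold depth, then analyze the complete set alongside the subset whose bases come predominantly from one-to-one regions. We will attribute errors to mismapping if the subset regains precision and shows no decline at higher depth.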